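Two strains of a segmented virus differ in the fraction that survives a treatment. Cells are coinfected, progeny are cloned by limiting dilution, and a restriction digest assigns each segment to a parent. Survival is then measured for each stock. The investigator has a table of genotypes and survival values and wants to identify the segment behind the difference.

Begin with the well. If infectious particles arrive independently with mean m, the probability that a positive well had multiple founders is 1 − m·exp(−m)/(1 − exp(−m)). At m = 0.5, this is nearly a quarter.

The digest then samples a few sites, with unequal sensitivity, so a mixed well can receive a single genotype.

The survival assay, however, counts everything. If a proportion f survives at the high parental value H and the remainder at the low value L, the observation is S = fH + (1 − f)L. Therefore f = (S − L)/(H − L). With negligible L, a 20% minority puts the stock only fivefold below H.

It follows that you should sequence every segment of the assayed stock and its parents, inspecting raw traces for both alleles. Calculate f from the lower confidence bound of S, and reject mixture only if it clearly exceeds the limit measured with parental blends. Regrowth or saturation invalidates this calculation.

Next, separate possible founders by plaque purification, and genotype and assay several subclones. Finally, because founders pass on their mutations, require agreement from independent and reciprocal reassortants before naming the segment.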